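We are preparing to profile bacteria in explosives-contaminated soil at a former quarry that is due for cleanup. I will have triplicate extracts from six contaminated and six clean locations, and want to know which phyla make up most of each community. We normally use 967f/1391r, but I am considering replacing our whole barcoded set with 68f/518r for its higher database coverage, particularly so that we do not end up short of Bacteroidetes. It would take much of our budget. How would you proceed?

Check a few extracts before spending that money. In forest soil at 53°C annealing, your present pair actually gives Bacteroidetes a bigger share than qPCR, for all its poor predicted coverage. It also finds roughly double the richness of 68f/518r, which inflates Alphaproteobacteria. Treat that as a pattern to watch for in quarry soil.

Add 341f/785r to the candidates, as it outperforms both in forest soil. Assess all three by number of mismatches as well as weighted score, because they highlight different weak spots and the plain number can agree better with reads.

Sequence triplicates from one clean and one contaminated location with each pair. From the same tubes, measure total bacteria, Bacteroidetes, the dominant groups and other predicted misses by qPCR, and convert group copies to fractions of the total. Look for too many reads as carefully as too few. If an important difference exceeds the triplicate spread, try a mock community with both methods and replace the primers that get it wrong.

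Buy a new set only if it wins on the combination of qPCR agreement, equal-depth richness and low organelle reads.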